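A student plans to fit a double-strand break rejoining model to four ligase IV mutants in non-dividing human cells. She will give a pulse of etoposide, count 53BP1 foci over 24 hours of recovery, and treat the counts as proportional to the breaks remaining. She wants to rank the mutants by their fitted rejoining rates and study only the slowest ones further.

Question 1. Which assumption needs checking before she fits anything?

She assumes that losing foci means rejoining DNA. Yet in quiescent cells after camptothecin, TDP1 H263A looks milder than H493R by foci and more severe by neutral comet at twice the dose. Ligase IV mutants given etoposide need not behave that way, but a good fit to foci would not reveal whether they do.

Question 2. How should she check it?

She should measure foci and neutral comets in all four mutants and her controls, with the same dose and culture format. She needs untreated, washout and 24-hour samples, with tail moments compared against each line's own baseline. Mutants that clear foci quickly must be included, because agreement in one mutant does not vouch for another.

Question 3. Which data should go into the model?

If the assays agree throughout, she can fit the foci counts for these lines and conditions. If any mutant retains tails after its foci clear, she should collect comet time courses for the panel and rank by the rates fitted to those.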